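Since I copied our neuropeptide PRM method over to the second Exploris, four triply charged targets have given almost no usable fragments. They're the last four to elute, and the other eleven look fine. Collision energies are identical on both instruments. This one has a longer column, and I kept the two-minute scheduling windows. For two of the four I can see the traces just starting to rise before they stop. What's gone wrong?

Those four peptides are almost certainly eluting after their scheduling windows close. A longer column delays elution, and the shift can be greater for some parts of the gradient than others, so the first eleven can stay inside their windows while the last four slip out. Traces that start rising and then stop are just what you'd see when acquisition ends at the front of a peak. The other two probably arrive after their windows have shut entirely.

If the method includes a full MS1 scan, you can confirm this from the files you already have. Extract the four precursor masses at 5 to 10 ppm and look for peaks beyond the scheduled end times. Otherwise, inject your standards or a strong sample once with those four targets unscheduled. Add five to ten minutes to the gradient and acquisition if they were already near the end, so that you can see them wherever they emerge.

Then recentre all fifteen windows on the new retention times, because some of the good eleven may be close to an edge too. I'd use four or five minutes initially and narrow them once several injections in real matrix show how much they drift. Check that overlapping windows still leave eight to ten points across each peak. If you change the gradient, take the retention times from that final version.

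Should any of the four appear only in the wash, extend the gradient to a higher organic percentage. If they don't appear at all, try a fresh standard and check that the flow rate and trap arrangement match what you intended. I'd only revisit charge state or collision energy if a strong precursor sits squarely within its window and still fragments poorly.

Allow extra equilibration for the longer column, around ten column volumes, to keep the new times stable. Samples already acquired will need reinjecting for these four, since the truncated peaks won't give reliable areas.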